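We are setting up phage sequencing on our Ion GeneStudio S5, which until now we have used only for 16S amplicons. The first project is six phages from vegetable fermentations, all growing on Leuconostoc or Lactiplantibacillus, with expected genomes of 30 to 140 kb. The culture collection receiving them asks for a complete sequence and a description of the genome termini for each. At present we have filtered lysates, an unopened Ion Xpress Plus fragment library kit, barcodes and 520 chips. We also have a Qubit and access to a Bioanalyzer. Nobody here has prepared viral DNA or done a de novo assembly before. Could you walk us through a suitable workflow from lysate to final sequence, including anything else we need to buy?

I would run all six barcoded on one 520 chip. Your kit suits the job because adapter ligation lets you locate natural genome ends, at least approximately.

You will need DNase I, RNase A, PEG 8000, proteinase K, a phage DNA kit such as Norgen's (or phenol and chloroform), AMPure XP beads and High Sensitivity Bioanalyzer chips. Budget for primers and Sanger reads too. Check which read length your templating and sequencing reagents support.

1. Start with 10 to 20 mL of lysate from a purified plaque, ideally at 10⁹ PFU/mL or more. Neutralise acidic MRS lysates.

2. Precipitate overnight at 4 °C with 10% PEG and 1 M NaCl. Spin at 10,000 g for 20 minutes and resuspend in 500 µL SM buffer.

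3. Remove host nucleic acids with DNase and RNase, about 10 µg/mL each in DNase buffer, for an hour at 37 °C. Add EDTA to 20 mM, then 0.5% SDS and 100 µg/mL proteinase K for an hour at 56 °C. Extract and ethanol precipitate, or use the kit's lysis and columns instead.

4. Quantify by Qubit and check integrity on a gel. Reserve a few micrograms for checking termini.

5. Make libraries from 100 ng, trialling the shearing time on one sample. Size select for your read length, amplify minimally and pool equimolar. Expect several hundredfold coverage or more.

6. Subsample to 50 to 100x, since excess depth can fragment assemblies, and run SPAdes in Ion Torrent mode, available through Galaxy. Expect one dominant contig, often apparently circular.

7. Run PhageTerm with all reads, keeping duplicates. Where ends are fixed, confirm both by outward Sanger sequencing on genomic DNA, priming 150 to 250 bp inside each. With your kit, even a sharp peak at a terminal repeat may fall short of the true end if the outermost DNA is poorly captured, so treat the predicted repeat length as a likely minimum. Read well past the peak to where the signal roughly halves and an untemplated A appears, and report the base before that A as the terminus. Cohesive 3′ overhangs are common in these phages and are lost during library preparation, so also sequence a PCR product across ligated ends. Report headful packagers as circularly permuted.

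8. Annotate with Pharokka and Sanger check apparent frameshifts, since homopolymer indels are this platform's main error.

If a genome stays fragmented, outsourced nanopore reads will usually join it. Take your best-growing phage through extraction first as a rehearsal.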